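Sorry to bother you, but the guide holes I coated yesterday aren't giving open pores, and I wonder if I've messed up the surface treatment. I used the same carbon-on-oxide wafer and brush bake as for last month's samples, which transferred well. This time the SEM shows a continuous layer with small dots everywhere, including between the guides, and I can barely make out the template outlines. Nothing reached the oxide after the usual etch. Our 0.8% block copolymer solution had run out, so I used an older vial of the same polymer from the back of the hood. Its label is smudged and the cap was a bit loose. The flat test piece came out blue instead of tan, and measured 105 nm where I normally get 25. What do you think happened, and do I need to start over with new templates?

Your surface treatment is probably fine, and you probably don't need new templates. The film is about four times too thick, most likely because solvent evaporated through the loose cap, or because that vial was stronger to begin with. The polymer buried the guides and formed its own dot pattern over the top, so the usual etch never got near the oxide. A brush problem wouldn't turn 25 nm into 105 nm.

Make a fresh, filtered 0.8% solution and spin a flat piece first. If it comes out tan and near 25 nm, you have your answer. If it's still thick, check the spin speed and solvent. If you have no dry polymer, the old vial is probably around 3%, so try one part to two or three parts of the same solvent and adjust by thickness. Fresh is safer, given the label.

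Any pieces that haven't had UV or plasma should strip easily. Soak them in toluene or PGMEA for 10 to 15 minutes, rinse in clean solvent and blow dry. The grafted brush should stay put, even after the anneal.

The etched pieces are less certain, because UV and plasma crosslink the polystyrene. Try one in warm PGMEA or NMP at about 60 °C with brief, gentle sonication. Avoid oxygen ashing and piranha, which attack the carbon templates too. Check by SEM that the guides are open and their usual size, then recoat in an area you haven't imaged. If a skin or residue remains, use spare pieces of the wafer rather than fighting it. You only need to repeat the brush if the cleaned guides assemble poorly at the right thickness.

Take one chip through the normal process before committing the rest. After annealing, you should see clear template outlines with one dot per guide, as you did last month. Keep spinning that flat test piece, and measure it before coating the templates, since a bad film is easiest to rinse off then.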